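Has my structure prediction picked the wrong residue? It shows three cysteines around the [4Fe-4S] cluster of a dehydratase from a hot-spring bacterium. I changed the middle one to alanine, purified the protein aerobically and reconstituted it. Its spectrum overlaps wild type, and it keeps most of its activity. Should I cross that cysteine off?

Not yet. Reconstitution can apparently fill a site missing a real ligand, restoring absorbance and much of the activity. Scan fresh protein before reconstitution, alongside wild type with equal air exposure, and divide your variant's A410/A280 by wild type's. Repeat after reconstituting and desalting. A deficit that disappears points to weakened binding.

Then make the remaining singles, every double and the triple, check folding, and look for progressive loss. Use the triple as your candidate negative control. Precedents are few, so these comparisons must decide it for your enzyme.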